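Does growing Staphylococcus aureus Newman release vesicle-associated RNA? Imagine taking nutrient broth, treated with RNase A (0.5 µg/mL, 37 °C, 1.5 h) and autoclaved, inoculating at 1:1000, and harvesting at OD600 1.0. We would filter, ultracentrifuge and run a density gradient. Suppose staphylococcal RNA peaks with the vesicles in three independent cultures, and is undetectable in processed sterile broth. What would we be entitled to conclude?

Let's start with where the RNA could have come from. Broth ingredients can carry RNA, but our processed sterile broth is negative and the RNA we detect is staphylococcal. The 1:1000 inoculum contributes little material compared with the grown culture, so we can reasonably assign the signal to growth in this flask.

Next we should consider the RNase A, a robust enzyme that may retain some activity after autoclaving. Any survivor could trim exposed RNA, lowering our yield and favouring protected molecules. To change our answer, though, it would have to create a peak, and degradation cannot supply staphylococcal RNA. It would matter more if we had found nothing or wanted a complete inventory.

Could a few lysed cells release ribosomes that merely travel with the vesicles? Those can pass the filter and pellet in the ultracentrifuge, but they are considerably denser than membrane vesicles, so a gradient run to equilibrium should separate them. A reproducible shared peak makes simple co-pelleting unlikely. RNA from lysed cells could still stick to vesicles, but that concerns how the association arose.

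So we can conclude that Newman, grown to OD600 1.0 in this broth, releases RNA that co-purifies with extracellular vesicles, and we can fairly call it vesicle-associated. We have not shown that it is enclosed, selectively packaged or actively secreted. If we want to claim enclosure, we should treat the peak fractions with protease and then RNase, with and without detergent, and look for protection that disappears when the membranes dissolve.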